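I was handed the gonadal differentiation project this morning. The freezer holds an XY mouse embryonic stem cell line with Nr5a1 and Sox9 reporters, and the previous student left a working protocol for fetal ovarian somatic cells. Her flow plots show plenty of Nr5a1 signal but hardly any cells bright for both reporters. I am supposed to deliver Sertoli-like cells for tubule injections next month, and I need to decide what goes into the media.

I will add 20 μM IWR1 on day 4 and leave BMP4 at 20 ng/mL and FGF9 at 2 ng/mL, using 10% KnockOut Serum Replacement. Her recipe steers even XY cells toward an ovarian fate, and WNT inhibition is enough to redirect them. My instinct is to drop BMP4, since it is pro-ovarian in embryos, but functional Sertoli-like cells develop with it and blocking it is untested. Extra FGF9 would not replace the inhibitor. Nor should I borrow the customary 2 μM IWR1, which is tenfold below the demonstrated dose. I will sort around day 8.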